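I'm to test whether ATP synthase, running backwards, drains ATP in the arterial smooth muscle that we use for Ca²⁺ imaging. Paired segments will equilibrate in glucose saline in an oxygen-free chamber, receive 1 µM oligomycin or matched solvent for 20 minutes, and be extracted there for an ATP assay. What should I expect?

Solvent effects come to mind first, but both segments get the same amount. I am, though, crediting a blocker's entire effect to one activity, which fails if something coupled to it also moves the readout. Repeated iodide treatment, meant to remove peroxide from petals, also raises their superoxide signal for unknown reasons.

Oligomycin can likewise raise reactive oxygen species and so suppress Ca²⁺ oscillations, imitating ATP loss. Reports conflict, so in aerated arteries I'd measure those species and try a mitochondrial antioxidant. But making them requires oxygen to accept electrons, and my segments have none from dosing through extraction.

I'll therefore run the ordinary paired comparison. If the reversed synthase is an appreciable drain, the oligomycin segments should retain more ATP than their partners.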